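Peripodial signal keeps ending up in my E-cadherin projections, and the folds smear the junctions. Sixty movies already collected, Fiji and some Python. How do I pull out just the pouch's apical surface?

I'd use Local Z Projector in Fiji, available through its update site. It estimates a height map for each frame and projects only a thin band around that surface, so it follows the curvature and leaves out the peripodial layer.

Crop to the pouch first. For the reference surface, try the max of standard deviation method, which tends to favour the dense pouch junctions over the sparse peripodial mesh. Start with binning of 2 to 4, a neighbourhood spanning several pouch cells and a median filter on the height map. Then project one or two slices either side. Save the height maps and check them on XZ reslices, tuning on early and late frames from a good, an average and a bad movie before scripting all sixty.

If the surface jumps to the peripodial layer, median filter the height map over space and time in Python, then search again within about 2 µm of it. Where the layers nearly touch, shift the band slightly basally. If that fails, DeepProjection can learn which layer to keep, at the cost of annotating some stacks.

Deep folds can't be represented by one height per pixel, so mask them out, or use MorphoGraphX if you need them. Also correct cell areas for slope using the height map, since projection shrinks tilted cells.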